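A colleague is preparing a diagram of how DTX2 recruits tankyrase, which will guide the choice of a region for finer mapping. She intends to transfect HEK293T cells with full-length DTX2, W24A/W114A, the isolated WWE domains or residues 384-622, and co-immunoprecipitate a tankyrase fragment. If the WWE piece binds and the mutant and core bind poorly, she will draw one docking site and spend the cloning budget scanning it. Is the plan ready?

It needs one more construct, because her expected pattern would send the whole budget to a region DTX2 can work without. The isolated WWE domains do bind, the point mutant binds less, and the core does not bind. Nevertheless, overexpressed DTX2 with both WWE domains removed binds and monoubiquitylates the fragment in these cells.

She should delete residues 1-175 and keep 176-622. Unlike the core, this retains a proline-rich stretch of about 200 residues. Losing that stretch is the likely reason the core fails, though she would need further cuts to locate a contact.

She should express the deletion alongside wild type, point mutant and empty vector at two or three doses, then compare binding above background at equal soluble protein. Any arrow indicating modification needs its own tagged-ubiquitin pull-down, with a C412A/C415A control.

The WWE contact belongs on the diagram, since an active deletion does not exclude its use by full-length DTX2. My recommendation is to mark 176-622 as sufficient under overexpression and fund truncations within it before committing to the WWE scan.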